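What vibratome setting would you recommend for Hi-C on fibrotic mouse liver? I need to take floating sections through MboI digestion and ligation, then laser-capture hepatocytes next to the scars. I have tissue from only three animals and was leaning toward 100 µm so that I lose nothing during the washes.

Set it to 8–10 µm. MboI cuts poorly in thicker liver sections, even ones that micrococcal nuclease digests well, so a sturdy 100 µm slice is likely to yield few contacts.

For durability, fix small blocks in 1% paraformaldehyde at 17°C for 4 h. Thin sections then tolerate permeabilization in 1.2% SDS at 65°C for an hour.

Scarred tissue may behave differently, so first digest spare sections of several thicknesses with MboI itself. Commit your samples once a gel shows the DNA shifting down into a smear.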